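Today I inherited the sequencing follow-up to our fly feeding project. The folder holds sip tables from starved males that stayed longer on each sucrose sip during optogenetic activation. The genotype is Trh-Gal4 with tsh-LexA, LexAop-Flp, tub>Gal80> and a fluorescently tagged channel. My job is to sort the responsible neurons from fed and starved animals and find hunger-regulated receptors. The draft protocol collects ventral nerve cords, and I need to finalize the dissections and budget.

Sip data from this genotype reflect every cell expressing the channel, and that can include a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. So what I have inherited is a phenotype of cord, SEL and PLP combined. The SEL cells appear, from position only, to be sugar-responsive ones. By discarding heads, I might throw away the very neurons I am meant to profile and still get a convincing receptor list.

My first expense will therefore be staining several flies for the tag and serotonin, with counts in both clusters. If cells are there, I will request a sip experiment using either a selective SEL driver or flies stripped of the residual brain expression. Collecting only cords is justified if long sips persist with brain labeling confirmed absent.

If sequencing cannot wait, I will budget for separate brain and cord samples and label every hit by its source. Which group drives the behavior is unresolved, so I cannot rank receptors on that basis yet.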